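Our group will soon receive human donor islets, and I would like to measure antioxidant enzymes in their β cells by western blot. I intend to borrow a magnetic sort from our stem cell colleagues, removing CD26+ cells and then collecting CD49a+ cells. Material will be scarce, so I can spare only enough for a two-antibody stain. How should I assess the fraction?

Most people would reach for insulin and glucagon, but that pair leaves δ cells unidentified, and their enzymes would be credited to β cells on your blot. Use insulin and somatostatin.

In islets made from one human embryonic stem cell line by one protocol, insulin-negative δ cells come through this sort and can account for around one cell in six. Laboratories get differing results, and the effect is not established for donor tissue, so look at your own material.

Stain a little of the starting suspension and the final fraction for both hormones and nuclei, with a control lacking primary antibodies. Score several hundred nuclei for cells containing somatostatin alone, making sure that apparent double positives are not two neighbors. If both samples are blank for somatostatin, test the stain before going further.

If the sort removes nearly all the δ cells you started with, your usual panel will do. If enough remain to influence a band, give their proportion, describe the lysate as β-enriched, and co-stain each important enzyme with each hormone before naming its source.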